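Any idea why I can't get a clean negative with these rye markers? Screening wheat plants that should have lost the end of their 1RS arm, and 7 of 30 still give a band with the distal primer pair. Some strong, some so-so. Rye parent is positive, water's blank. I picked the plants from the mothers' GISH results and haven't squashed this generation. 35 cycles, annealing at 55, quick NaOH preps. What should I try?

My best bet is that at least the strong positives really carry the distal segment. A mother's GISH result doesn't guarantee her progeny: she may have had an intact 1RS alongside the deleted one, or received pollen from a carrier. Sort the seven by mother and look again at those images and the crossing records. Clustering in one or two families points to inheritance or a seed mix-up.

The next possibility, especially for the weaker bands, is amplification from wheat, which 35 cycles at 55 can allow and uneven NaOH preps can make sporadic. You don't mention a wheat-only control, and water can't test this. The third is carryover during sampling or extraction, which a PCR water blank also misses.

To separate these, take fresh leaf from the seven and a few negatives, using clean tools, and include your rye-free wheat parent, an intact 1RS line and an extraction blank. Use CTAB preps at about 30 to 50 ng per reaction if you can, or dilute the NaOH extracts five to tenfold. Run 30 cycles, comparing 55 with about 58 and 61. If wheat gives the band, use the highest temperature that keeps the 1RS control strong, or change primers. If the bands vanish with fresh DNA under your original conditions, suspect carryover. Include a wheat control amplicon so that failed reactions don't pass as deletions.

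Plants that stay positive while wheat is blank need a second distal marker and GISH on fresh root tips. An intact arm settles it, and you can simply drop those plants. If the arm is clearly shortened, the marker may lie proximal to that family's breakpoint or recognise a rye repeat, so switch to a more distal single-copy marker. Should that amplify too, check the other chromosomes for a small rye signal, since PCR would still detect a piece of the lost end that had moved elsewhere. Meanwhile, bag the heads of the plants you want to keep.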